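When several things feed one total, naming it after just one makes that one look bigger than it is. I met this twice in today's reading.

In microsome assays, a greasy drug's disappearance gets called metabolism, although much can vanish without the necessary cofactor. Adsorption may contribute, but why the loss varies between preparations is unexplained. Measuring the metabolites gets closer to the real question.

In gland RNA sequencing, a transcript's read count stands in for its peptide. Some genes carry most reads in an untranslated tail, for no known reason, and rank misleadingly high. Counting only the coding region is the proposed fix. The two share an accounting error, with no common mechanism implied.

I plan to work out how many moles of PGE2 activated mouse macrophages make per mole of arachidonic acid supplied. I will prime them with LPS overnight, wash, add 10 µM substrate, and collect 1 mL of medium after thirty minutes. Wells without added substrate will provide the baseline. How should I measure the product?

This is an absolute yield from one branch of a branching pathway, so anything counted from the other branches will raise it. An immunoassay total would correspond to all the missing drug or all the reads, and PGE2 to the metabolites or coding region. My baseline wouldn't rescue it, because added substrate feeds PGD2 and thromboxane production too. I could credit the PGE2 branch with their share.

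PGE2 ELISAs can run notably above LC-MS/MS in activated macrophage medium, probably because they also recognise other cyclooxygenase products. The literature is mixed, so I need my own comparison.

I'll snap-freeze cell-free aliquots, add 2–3 ng of PGE2-d4 before extraction, and use LC-MS/MS, verifying separate PGE2 and PGD2 peaks. I'll convert at 2.84 nM per ng/mL and calculate the yield from those values. Paired ELISAs, with and without substrate, should show whether my kit agrees or is good only for relative prostaglandin output.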